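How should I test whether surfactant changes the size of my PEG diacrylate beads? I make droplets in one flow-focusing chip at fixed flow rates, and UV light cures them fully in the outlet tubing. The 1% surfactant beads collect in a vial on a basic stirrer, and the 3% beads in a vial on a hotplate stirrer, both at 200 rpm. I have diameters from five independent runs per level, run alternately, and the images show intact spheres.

An ordinary two-group comparison will do. Different stirrers can distort a size comparison when their agitation breaks the liquid into droplets. Your beads are formed in the chip and are already solid when they reach either vial, so the plates only keep them suspended.

Take the mean diameter from each run, and apply Welch's t-test to the logarithms of those ten values. Exponentiate the difference and its confidence limits to obtain a size ratio. You can report that as the surfactant effect at these flow rates without swapping stirrers.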